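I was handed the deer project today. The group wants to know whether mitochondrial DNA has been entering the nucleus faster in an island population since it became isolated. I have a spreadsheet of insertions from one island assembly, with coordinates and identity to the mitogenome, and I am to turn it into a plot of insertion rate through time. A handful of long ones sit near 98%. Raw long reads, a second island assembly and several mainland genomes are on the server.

Any recent burst will rest on that handful, so I need to know whether their bases are real. An assembler or polisher may fill an old insertion with sequence from the far more numerous mitochondrial reads. A copy that is really about 90% identical would then plot roughly five times too close to the present, and a few of those could create a peak. Good flanks wouldn't warn me, and neither would a presence table alone.

So I'll pull each locus from the other assemblies by its flanks, align all versions to one doubled mitogenome, and put the identities side by side. If ours is several points higher, or is the only copy, I'll rebuild it from raw reads anchored in nuclear sequence. The overwriting explanation isn't proven, and these may well be young, so I won't simply delete them.

Only corroborated sequences will get age ranges and enter the plot. I'll list the rest as unverified and possibly much older. I'll believe in an island origin where independent sequences agree and the mainland flanks join cleanly without the insert.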